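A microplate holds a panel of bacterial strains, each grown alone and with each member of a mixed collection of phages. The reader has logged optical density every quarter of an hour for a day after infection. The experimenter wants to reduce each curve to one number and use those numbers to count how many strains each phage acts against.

Growth raises optical density and lysis lowers it, so a phage removes area only once its curve leaves the control's. Suppose both rise linearly from near zero to 1 at eight hours and plateau, and the infected culture clears abruptly at twelve. At the plateau both areas equal 4, implying inactivity. By 24 hours they are 20 and 8.

Therefore calculate R = infected area/control area over a fixed 0–24 hours, here 0.4, and count values below a working cutoff of 0.8. Report speed separately, as when the cumulative ratio first falls below 0.8. If curves are still diverging, try longer runs.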